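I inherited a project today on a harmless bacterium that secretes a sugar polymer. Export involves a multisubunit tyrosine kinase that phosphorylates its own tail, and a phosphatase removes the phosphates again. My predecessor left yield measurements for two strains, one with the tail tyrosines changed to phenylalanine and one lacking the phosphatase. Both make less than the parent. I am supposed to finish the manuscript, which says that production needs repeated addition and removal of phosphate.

That argument assumes the strains represent opposite states, but they might represent the same one. If a tail hydroxyl binds the next subunit, phenylalanine and excess phosphate could each disrupt assembly. Simple inhibition by phosphorylation would then explain both low yields.

I need an unphosphorylated kinase that still has its tyrosines. I will replace its Walker A lysine with alanine in both the parent and the phosphatase deletion. Removing the whole gene could block export for unrelated reasons.

Then I will quantify polymer, since colonies can conceal a gain. A rise with the dead kinase would point to inhibition, and the double mutant should share it. A fall would keep cycling possible, although protein loss or poor nucleotide binding could also be responsible. I will blot for the kinase itself and check that phosphotyrosine disappears in the double mutant relative to the deletion.

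The contact explanation rests on limited structural evidence. If the dead kinase and tail mutant disagree, I will compare their oligomers by size-exclusion chromatography with light scattering, including phosphatase-treated wild type.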